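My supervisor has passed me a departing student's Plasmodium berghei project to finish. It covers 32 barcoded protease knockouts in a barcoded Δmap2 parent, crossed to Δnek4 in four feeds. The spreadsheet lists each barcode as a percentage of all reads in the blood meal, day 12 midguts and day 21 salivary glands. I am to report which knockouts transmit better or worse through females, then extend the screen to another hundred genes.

A quick fold change from these percentages could make neutral knockouts look advantageous and hide modest defects. The totals include the Δmap2 barcode, which tends to drop unevenly in mosquitoes despite holding at 50% in blood. Whenever it drops, the targets' percentages are inflated.

My first calculation will be background / (background + targets) for each feed and stage. Inheritance predicts one half, and the blood samples show how much scatter is normal. Low, variable values in midguts and glands would suggest that the parent mutation matters after fertilization. Faulty sporozoite development is suspected, but the evidence is too slight to give me a mechanism or a correction factor.

Next I will recompute frequencies from target reads alone and compare each with its matching blood meal. This removes the inflation but leaves any interaction between map2 and a protease gene, so if the share is unstable, the hits remain provisional until tested as independent clones.

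The decision that matters most concerns the next hundred genes. I will use Δhap2 for those, once a pilot shows its share staying near half all the way to the glands.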